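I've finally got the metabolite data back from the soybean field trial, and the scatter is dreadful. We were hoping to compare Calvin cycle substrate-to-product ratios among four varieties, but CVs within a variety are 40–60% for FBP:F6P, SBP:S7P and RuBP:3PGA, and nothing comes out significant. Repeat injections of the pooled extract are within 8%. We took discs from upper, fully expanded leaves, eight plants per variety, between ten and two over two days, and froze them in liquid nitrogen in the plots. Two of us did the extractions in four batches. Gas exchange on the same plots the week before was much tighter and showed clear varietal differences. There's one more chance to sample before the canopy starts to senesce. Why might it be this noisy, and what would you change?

My best bet is variation in light just before freezing. These pools turn over in seconds or less, so a cloud, your shadow or the trip from punch to nitrogen can shift the ratios. The gas exchange chamber probably held light steady, and your repeat injections largely clear the instrument.

Next comes drift in temperature and water status over four hours and two days. Third is extraction, where partial thawing lets enzymes act, which pooled injections wouldn't reveal.

Before going back, plot log ratios against time, day, operator and batch. Then have both people extract triplicates of one homogeneous frozen powder. Tight results point to the field, while scatter or an operator offset points to extraction. Including any such effects in your model may also rescue the existing comparison, provided varieties were spread across them.

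For the last harvest, I'd make these changes:

- Freeze-clamp attached, sunlit leaflets with tongs cooled in liquid nitrogen, without shading them. Practise first, comparing six clamped samples with six punched ones if you can get results in time.
- Choose a clear day and a window of about 90 minutes, recording light at each leaf. If the sky is unreliable, use an LED lamp at about 1,500 µmol photons per square metre per second for 15 to 20 minutes per leaf.
- Sample all four varieties in random order within each block. Take three or four plants per plot and treat the plot as the replicate.
- Balance varieties across operators and batches, keep tissue frozen until it meets cold solvent, and add internal standards then. Include the reference powder in every batch.

Collect a backup set, too. With eight independent replicates, a 50% CV only reliably detects differences of roughly twofold, whereas 20% brings that to about 35%. The varieties could also differ in assimilation while having similar ratios, so save tissue for Rubisco and bisphosphatase activities.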